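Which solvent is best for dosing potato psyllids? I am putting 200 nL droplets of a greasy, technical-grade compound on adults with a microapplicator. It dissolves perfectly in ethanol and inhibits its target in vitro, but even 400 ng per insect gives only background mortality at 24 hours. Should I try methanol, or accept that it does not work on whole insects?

Stay with ethanol for now, but make it 0.01% (v/v) Tween-80 and use that mixture for all dilutions and the control. Being dissolved does not guarantee being delivered. Leaving out surfactant can cost upwards of tenfold in apparent potency, likely through poor spreading and uptake on the cuticle.

That experience comes largely from a single compound in citrus psyllids, so test your present doses both ways, each against its matching blank. Deaths that occur only with Tween-80 point to formulation as the obstacle. Explore different solvents or higher doses only if both versions fail.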